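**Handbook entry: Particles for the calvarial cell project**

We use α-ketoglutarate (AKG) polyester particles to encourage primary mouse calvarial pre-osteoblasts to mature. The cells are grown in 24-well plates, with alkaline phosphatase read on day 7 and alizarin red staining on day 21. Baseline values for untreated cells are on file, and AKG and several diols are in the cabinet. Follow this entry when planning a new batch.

1. Pick the diol by cell tolerance, starting with 1,8-octanediol, because cells engulf the particles and receive one diol per AKG. Octanediol particles promote differentiation. Using 1,10-decanediol for slower release suppresses it and amplifies macrophage inflammation.
2. Stir equimolar AKG and octanediol at 120 °C under vacuum for 36 hours to drive esterification.
3. Make the particles small, since these work at lower doses.
4. Confirm that both readouts beat untreated, diol-only and size-matched PLGA wells. Evidence covers only two diols, and a harmless free-diol dose does not clear the particles.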